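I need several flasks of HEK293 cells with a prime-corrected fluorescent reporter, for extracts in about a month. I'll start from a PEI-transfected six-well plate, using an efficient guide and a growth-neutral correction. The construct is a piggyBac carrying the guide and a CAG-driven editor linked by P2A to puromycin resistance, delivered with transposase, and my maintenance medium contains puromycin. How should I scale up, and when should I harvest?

Lengthy expansion after a harsh treatment can hand a culture over to the cells that avoided it. With transient PEI delivery, the edited share of a HEK293 pool shrinks after about 72 hours, probably because barely transfected neighbours outgrow the cells that got the editor.

Those neighbours have to survive to do that, and your medium kills them. The cells that populate your flasks will carry an integrated editor, with resistance tied to its expression, so uncorrected ones remain candidates for editing. With an efficient guide, this arrangement can keep accumulating corrections for weeks.

Simply passage the bulk pool into larger flasks in your usual medium. Harvest when you need the extracts, and record the corrected fraction that day.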